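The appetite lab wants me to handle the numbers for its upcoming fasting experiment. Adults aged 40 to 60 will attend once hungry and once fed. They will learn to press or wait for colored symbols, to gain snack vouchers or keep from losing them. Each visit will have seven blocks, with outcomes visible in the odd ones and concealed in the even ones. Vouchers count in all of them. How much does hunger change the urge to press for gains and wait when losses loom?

Each accuracy I receive will reflect what someone has learned about a symbol, plus a pull toward acting for gain and holding back from loss. That pull is Pavlovian bias. I can score it as (press-to-gain − press-to-keep) + (wait-to-keep − wait-to-gain).

Could I just total each visit? With faces as cues, healthy young adults show about two-fifths more measured bias in no-feedback blocks than in alternating feedback blocks. I can't assume that figure for symbols and middle-aged volunteers. But if something similar happens, a visit total would average unlike quantities, and I couldn't see where hunger acted. Splitting is free.

I also want all four accuracies plotted, as a higher score can come from doing better or worse.

The opening block includes guessing, so I'll leave it out when comparing blocks 4 and 6 against the average of the visible blocks on either side. I'll do that in percent and in log odds, with 0.5 added to correct and error counts. Only a precisely estimated absence of a gap would lead me to try modeling early learning and merging later blocks. My script will return hungry minus fed for each block type.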